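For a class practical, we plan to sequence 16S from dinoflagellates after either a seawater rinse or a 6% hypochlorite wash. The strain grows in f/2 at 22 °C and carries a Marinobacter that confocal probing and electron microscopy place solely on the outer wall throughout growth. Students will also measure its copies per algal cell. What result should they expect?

Reading location from what a wash destroys can mislead. A bacterium living inside algae can sink from about a third of reads to under 5%, perhaps through damage to internal DNA, perhaps through loss of an abundant outside stage. An unimaged taxon behaving that way can only be called closely associated.

That mistake requires an internal population to overlook, however, and your microscopy has already put this organism on the wall, directly exposed to bleach. Expect its copies per cell to fall steeply, and its read share to fall too if other templates survive better. Run the practical as written, and let the students interpret the loss as removal of a surface bacterium.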